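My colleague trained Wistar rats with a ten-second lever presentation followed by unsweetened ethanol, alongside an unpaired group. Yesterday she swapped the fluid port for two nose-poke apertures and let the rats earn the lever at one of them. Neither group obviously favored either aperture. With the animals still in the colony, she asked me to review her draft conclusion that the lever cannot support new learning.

The conclusion is premature, and she should resume testing today. With ethanol cues, conditioned reinforcement may show up only in the middle sessions of a four-day series, or only in the last. It may also be limited to sign-trackers, the rats that engaged the lever in training.

The full procedure starts by identifying those rats from the training records. The next day, the port comes out and the apertures go in. Brief habituation is optional, with pokes recorded but no cue or ethanol delivered, and its counts help balance active sides. Its length needs piloting so that poking declines without vanishing. Having already started, she should keep her present assignments.

About four daily tests follow, all without ethanol, so she needs three more. Each of the first three active pokes earns the lever for 2.5 seconds, after which it takes two pokes on average, a variable-ratio 2 schedule. Inactive pokes earn nothing. Sessions end 30 minutes after the first active poke, or at 60 minutes if there is none.

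The estimate is the paired group's active-minus-inactive difference less that of the unpaired group. She should model group, aperture and session together, fixing the remaining comparisons now and correcting for their number. These should include sign-trackers against other paired rats. Plotting both apertures will reveal any passing preference, although one significant day beside a nonsignificant day does not demonstrate change. Contacts with the earned lever are worth logging as evidence of attraction only. Correlations between sign-tracking and poking belong within groups, since pooling can inflate them.

She should not blame skipped habituation. First tests can be negative even after it, and gradual learning could explain a delay as well as exploration could. Only her own series can settle the timing, since the delay comes from one laboratory, while others commonly obtain food-cue effects in one session without describing habituation.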